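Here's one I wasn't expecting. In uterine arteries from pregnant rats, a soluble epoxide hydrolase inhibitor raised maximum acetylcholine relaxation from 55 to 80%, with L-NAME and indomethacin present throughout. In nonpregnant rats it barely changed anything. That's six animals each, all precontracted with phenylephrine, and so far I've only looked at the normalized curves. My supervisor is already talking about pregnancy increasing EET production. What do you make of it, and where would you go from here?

It suggests that epoxides can contribute more to relaxation in pregnancy, but increased production is only one explanation. Higher hydrolase activity or greater EET sensitivity would look the same.

Check the raw tensions first. Pregnancy alters phenylephrine responses, and if the inhibitor lowered precontraction, percentage relaxation could rise for that reason alone. Check too whether nonpregnant vessels had room to improve, then test the pregnancy by inhibitor interaction directly.

If it holds, repeat at matched tone with 14,15-EEZE (10 µM), which should remove the gain if EETs are responsible. An exogenous EET curve with the inhibitor present tests sensitivity. Then measure EETs and their diols, the DHETs, by LC-MS in acetylcholine-stimulated arteries, pooling vessels if necessary. A higher combined total would support your supervisor, whereas a higher DHET to EET ratio points to faster breakdown.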